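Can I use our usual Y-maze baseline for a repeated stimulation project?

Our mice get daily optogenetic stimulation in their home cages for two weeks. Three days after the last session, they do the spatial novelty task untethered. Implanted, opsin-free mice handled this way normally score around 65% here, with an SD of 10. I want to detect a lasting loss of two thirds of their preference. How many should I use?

Your usual baseline is fine. Borrowing one becomes risky when light is introduced during the delay and test, where it can send even opsin-free mice to chance, perhaps by drawing their attention. Your last flash comes three days before the maze, so it cannot compete with exploration.

Two thirds of the 15 points above chance is a difference of 10. Using n ≈ 16 × SD²/difference² gives about 16 mice per group for 80% power at two-sided 5%. Add a few for attrition, check that concurrent controls beat 50%, and compare the groups normally.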